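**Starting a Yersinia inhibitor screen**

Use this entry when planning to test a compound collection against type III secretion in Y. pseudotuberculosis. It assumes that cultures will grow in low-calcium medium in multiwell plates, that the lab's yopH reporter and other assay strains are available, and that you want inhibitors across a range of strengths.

A normal yopH reporter signal can conceal a 30–50% loss of secretion.

1. Include every compound in the secretion assay, because filtering by reporter loses modest inhibitors.
2. Induce treated YopM–β-lactamase cultures at 37 °C, then spin them, to separate exported enzyme from cells.
3. Mix supernatants with nitrocefin and read at 490 nm against DMSO controls, because color tracks exported enzyme.
4. Reject toxic compounds and β-lactamase inhibitors, since both mimic hits.
5. Run gels of several secreted proteins, since their responses differ, and keep the confirmed inhibitors.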